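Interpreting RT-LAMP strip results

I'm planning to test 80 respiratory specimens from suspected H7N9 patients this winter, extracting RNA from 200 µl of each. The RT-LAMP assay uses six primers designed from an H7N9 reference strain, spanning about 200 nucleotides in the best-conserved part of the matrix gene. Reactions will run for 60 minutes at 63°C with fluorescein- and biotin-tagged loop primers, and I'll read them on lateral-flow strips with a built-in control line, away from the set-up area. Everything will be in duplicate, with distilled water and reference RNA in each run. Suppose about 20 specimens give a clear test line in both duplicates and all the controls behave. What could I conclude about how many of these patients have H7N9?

Let's begin with what a test line tells us: the primers amplified something and joined the two labels in one product. Six primers make LAMP selective for its target sequence, but identifying a subtype requires that sequence to be unique to the subtype.

Does ours qualify? H7N9 is defined by its haemagglutinin and neuraminidase genes, and we are targeting the matrix gene. Its best-conserved region is the usual target for detecting influenza A in general. The H7N9 matrix segment also came from H9N2 viruses, so even a perfect match would not establish the subtype. Designing the primers from an H7N9 reference does not change that.

Could mismatches still exclude seasonal strains? They would have to disable amplification for a full hour, and we have chosen the region where they are fewest. Unrelated respiratory viruses and influenza B are unlikely to react, but seasonal H1N1 and H3N2 probably will. In winter, these could easily account for most or all of 20 positives among 80 patients, even when H7N9 is clinically suspected.

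Our controls cannot reveal this. Water checks for contamination, reference RNA shows that the reaction works, and the control line shows that the strip ran. Seasonal influenza would give clear, agreeing duplicates with every control behaving.

So we could conclude that about 20 patients, or 25%, probably have influenza A. The number of those with H7N9 could be anywhere from zero to all 20, and this assay cannot tell us which. We should keep it as a screen, then test the positive extracts with validated H7 and N9 assays, ideally alongside seasonal H1 and H3 typing, and send suspected H7 positives to the public health reference laboratory. Before winter, we should also check the primers against seasonal sequences and RNA.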